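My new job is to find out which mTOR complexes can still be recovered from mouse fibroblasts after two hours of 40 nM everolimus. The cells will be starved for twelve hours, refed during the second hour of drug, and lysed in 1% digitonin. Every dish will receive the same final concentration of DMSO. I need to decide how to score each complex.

Solvent effects are the obvious objection, but the DMSO is matched throughout, so I can leave that aside.

It would be quickest to score each complex by its substrate. Yet that would answer a question about what holds together with a measurement of what gets done. A phosphorylation level folds in the kinase, its phosphatases and any feedback. It needn't track the number of assemblies that come through extraction.

If I let phospho-AKT S473 stand for mTORC2, I'll see no change and record the complex as fully recoverable. That would be an overestimate. Under these conditions everolimus leaves that site phosphorylated while reducing both Rictor and Raptor in mTOR precipitates. Sapanisertib does the converse, suppressing phospho-AKT without reducing the associations. I couldn't have deduced either result, and the mechanism is still open.

So I'll precipitate mTOR and measure both partners directly on denaturing blots, expecting both to drop. Phospho-S6 and phospho-AKT will come from the same lysates, as separate results. I need starved, refed vehicle and refed drug dishes, since refeeding alone lifts the Rictor signal by about 30% and the drug might merely prevent that. I'll run four matched biological replicates, calculate each partner per precipitated mTOR relative to vehicle, and check with a reciprocal Rictor IP. My report will say "reduced recoverable association" for any drop, because weakened complexes might come apart only when I lyse the cells.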